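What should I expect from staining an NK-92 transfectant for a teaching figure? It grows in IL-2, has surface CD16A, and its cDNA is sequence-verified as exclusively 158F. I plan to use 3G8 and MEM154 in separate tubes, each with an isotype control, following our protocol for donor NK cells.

**Best answer:** Competition between the antibodies is the usual worry, but separate tubes remove it.

More interesting is the borrowed protocol, because a test suited to responsive subjects can miss less responsive ones. Filaments strong enough to make a rat withdraw its paw, for instance, can be too gentle for its chin while it feeds. Similarly, V-selective MEM154 can stain 158V NK-92 cells so weakly that they pass for F, probably because receptor is scarce.

That mistake requires some V receptor to be overlooked, and your cells make none. Here, weak staining means what people ordinarily take it to mean.

Expect a clear 3G8 shift, since it binds both variants, and MEM154 near its isotype control. Run the protocol unchanged, overlay each histogram on its control, and caption the figure as a 158F line.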